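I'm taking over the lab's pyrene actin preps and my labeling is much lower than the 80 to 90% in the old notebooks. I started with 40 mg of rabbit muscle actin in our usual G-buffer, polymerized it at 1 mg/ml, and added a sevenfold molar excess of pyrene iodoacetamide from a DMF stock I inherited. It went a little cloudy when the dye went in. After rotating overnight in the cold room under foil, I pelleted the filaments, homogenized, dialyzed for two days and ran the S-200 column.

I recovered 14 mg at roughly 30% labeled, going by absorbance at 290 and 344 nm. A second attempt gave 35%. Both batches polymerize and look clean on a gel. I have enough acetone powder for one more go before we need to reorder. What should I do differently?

My best bet is that reducing agent in your G-buffer is consuming the dye. A typical 0.5 mM DTT is plenty to quench your roughly 160 µM iodoacetamide. Next is the inherited stock, which degrades with light and age. Slight cloudiness is normal because the dye is poorly soluble.

First check your calculation, since pyrene also absorbs at 290 nm. Molar actin is (A290 − 0.127 × A344)/26,600, and pyrene is A344/22,000. Skipping that correction would explain only a little of the shortfall.

Next time, dialyze into G-buffer without DTT or mercaptoethanol, with three changes, then promptly polymerize at 1 mg/ml in 100 mM KCl and 2 mM MgCl2 at pH 7.5 to 8. Make 10 mM dye from new powder in anhydrous DMF and add your sevenfold excess dropwise while stirring. Label overnight in the dark, quench with 10 mM DTT, and remove precipitated dye at low speed before pelleting.

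Before committing the prep, test 1 mg portions with old and new dye, with and without DTT. Hold the rest as filaments on ice. If even fresh dye without DTT labels poorly, try room temperature overnight.

Keep both existing batches. Most assays need only 5 to 10% label, so you can dilute them with unlabeled actin.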